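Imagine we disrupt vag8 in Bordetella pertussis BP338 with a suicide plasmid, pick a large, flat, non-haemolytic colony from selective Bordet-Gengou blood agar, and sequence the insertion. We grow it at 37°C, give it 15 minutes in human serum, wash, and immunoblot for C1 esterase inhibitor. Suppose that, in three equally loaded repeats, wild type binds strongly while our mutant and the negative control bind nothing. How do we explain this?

Consider what your bacterium was already doing when you picked it. Virulent-phase B. pertussis forms small, domed, haemolytic colonies on Bordet-Gengou agar, because active BvgAS drives production of adenylate cyclase toxin and many surface proteins. Losing Vag8 alone should not abolish haemolysis. A large, flat, non-haemolytic colony is characteristic of the Bvg-minus state, so its founder probably carried a spontaneous bvg mutation as well as your plasmid. Such variants grow faster and make conspicuous colonies, and sequencing the vag8 insertion would not reveal the second change.

Could the cell merely have been modulated by conditions on the plate? If so, growth at 37°C in non-modulating medium would restore its virulence proteins. But ordinary Bordet-Gengou agar at normal incubation temperature supports the Bvg-plus state, making a genetic switch likelier, and warmth will not repair that. The cell then enters serum lacking Vag8, BrkA, filamentous haemagglutinin, pertactin and the other Bvg-activated products. During those 15 minutes it captures no inhibitor, whichever of those proteins normally does the binding. It may also suffer more complement damage, although equal loading makes simple loss of cells a poor explanation for the blank lane. All three repeats inherit the same defect.

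Your result is therefore best explained by a Bvg-minus clone, and it cannot assign binding to Vag8. Vag8 may well be the binding protein, but this clone would be expected to give a blank lane even with that gene intact. Restreak it beside BP338 and blot for an independent Bvg-activated product, such as pertactin or BrkA. Then choose small, domed, haemolytic insertion mutants, confirm that they retain that marker and lack Vag8, and repeat the assay. Loss of binding in those clones, restored by supplying vag8, would establish that Vag8 is required.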